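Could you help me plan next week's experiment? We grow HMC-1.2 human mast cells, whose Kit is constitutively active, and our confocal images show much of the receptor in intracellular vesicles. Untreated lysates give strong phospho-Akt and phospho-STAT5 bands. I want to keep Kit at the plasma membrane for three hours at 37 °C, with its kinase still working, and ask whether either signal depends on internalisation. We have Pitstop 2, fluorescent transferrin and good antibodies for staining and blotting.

The natural first move is to add Pitstop 2, confirm that transferrin uptake stops, and blot for phospho-Akt. However, closing the clathrin route appears to divert mutant Kit into a filipin-sensitive raft route, with more ubiquitination and faster degradation. Mature Kit can be visibly depleted within three hours, so weaker signalling might simply mean less receptor. Block both routes and confirm that Kit survives.

1. Prepare Pitstop 2 and fresh filipin in DMSO, protecting the filipin from light.
2. Set up vehicle, Pitstop 2 alone, filipin alone and the combination, with matching sets for imaging and lysis.
3. Use 50 µM Pitstop 2 and 1 µg/mL filipin, adding them simultaneously in the combination. Leave them on for three hours at 37 °C.
4. Fix the imaging set in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit and transferrin receptor.
5. Lyse the other set and blot for both receptors and PI3K p85. Resolve mature Kit, at about 160 kDa, from immature Kit, at about 145 kDa.
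6. Divide mature Kit by p85 and compare with vehicle. Expect a fall with Pitstop 2 and rescue with both drugs. Accept retention only if the band is preserved and Kit stains at the plasma membrane. Blocked transferrin uptake proves neither.
7. If rescue fails, titrate filipin while monitoring membrane integrity, and consider whether serum is sequestering the drugs.
8. Normalise phospho-Akt and phospho-STAT5 to their totals, using filipin alone to reveal effects of cholesterol disruption.

Akt phosphorylation is predicted to fall because Kit activates it from endolysosomes, whereas STAT5, activated from the endoplasmic reticulum, should be spared. Those effects are not established. The rescue itself rests on qualitative evidence from one mouse line, and results elsewhere are mixed, so verify it in your HMC-1.2 cells before interpreting any signalling.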